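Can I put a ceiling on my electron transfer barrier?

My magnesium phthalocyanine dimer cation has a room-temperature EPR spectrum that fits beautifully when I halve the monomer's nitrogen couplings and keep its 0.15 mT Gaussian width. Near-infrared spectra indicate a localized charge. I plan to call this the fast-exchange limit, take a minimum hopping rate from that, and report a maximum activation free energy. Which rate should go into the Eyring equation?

Best answer: That fit does not establish fast exchange. Hopping narrows unresolved proton structure by up to √2, while finite rates add broadening. These can cancel, so your ceiling could be too low.

Measure the proton couplings by frozen-solution ENDOR, checking that monomer and dimer match. Exchange the largest isotropic couplings alongside nitrogen. Refit the monomer's residual width with that model at negligible exchange, to avoid counting protons twice. Fix this width, fit only k, and use ΔG‡ = RT ln(k_BT/hk).

The cancellation is inferred from theory, so compare fits with and without protons.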